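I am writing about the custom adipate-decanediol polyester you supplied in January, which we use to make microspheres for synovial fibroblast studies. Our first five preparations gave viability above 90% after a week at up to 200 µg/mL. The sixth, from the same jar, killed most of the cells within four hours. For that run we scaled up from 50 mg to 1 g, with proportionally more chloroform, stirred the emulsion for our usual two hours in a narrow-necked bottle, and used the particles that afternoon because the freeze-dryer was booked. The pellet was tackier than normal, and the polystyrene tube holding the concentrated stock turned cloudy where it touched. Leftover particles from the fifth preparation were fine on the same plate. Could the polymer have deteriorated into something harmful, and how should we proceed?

This is almost certainly residual chloroform rather than deteriorated polymer. Chloroform attacks polystyrene, which explains the cloudy tube, and it softens polyester and kills cells within hours. You had twenty times as much solvent to remove through a narrow neck in the same two hours, then skipped the freeze-drying that would have removed more. Polymer aging would usually show as a gradual loss of molecular weight and would not cloud the tube.

Please discard the stock from that tube as chlorinated waste, since it may now contain polystyrene. Any of the batch that never touched polystyrene may be recoverable by further stirring, washing and drying, provided the spheres have not fused.

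For the next 1 g run, stir in a wide, open glass beaker in a fume hood overnight, with the aqueous phase scaled in proportion. Diluting the emulsion into three to five volumes of 0.1 to 0.3% PVA, or your usual stabilizer, helps draw out the solvent. Wash three times, freeze-dry for 48 hours and keep the stock in glass or polypropylene. Check particle size too, because mixing changes with scale. If the freeze-dryer is booked, finish with gentle rotary evaporation at room temperature and dry the washed particles under vacuum, avoiding heat that could fuse them. Several parallel 50 mg batches are a dependable fallback.

To confirm the cause, take an aliquot of the new batch at two hours and compare it with the fully dried material and preparation five at 200 µg/mL, reading viability at four and 24 hours. Hold the early aliquot in sealed glass and test it on a separate plate, as vapor can reach neighboring wells. A drop of concentrated suspension on a polystyrene dish is a handy check for gross carryover, but headspace GC is the proper way to validate the larger process.

If thoroughly dried particles still kill cells, make a 50 mg batch by your original method with fresh chloroform and stabilizer. Should that also fail, send us the lot number and a sample from the jar so we can investigate the polymer.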